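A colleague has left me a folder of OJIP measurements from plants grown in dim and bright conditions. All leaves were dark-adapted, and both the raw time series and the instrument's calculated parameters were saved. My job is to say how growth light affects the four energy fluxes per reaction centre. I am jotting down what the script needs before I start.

The early fluorescence rise flattens when PSII units share excitation. The instrument reads that as smaller fluxes, so light-dependent sharing could manufacture or overturn my treatment effect.

I need each trace's readings at 50, 100 and 300 µs, 2 ms (FJ) and maximum (Fm). Setting D = FJ − F50, I get:

- VJ = D/(Fm − F50)
- W = (F100 − F50)/D
- WE = 1 − [(FJ − F300)/D]^0.2
- C = (WE − W)/[VJ × W × (1 − WE)]

I will multiply its fluxes by 1 + C, then run the statistics on corrected and uncorrected sets. Attributing curvature to sharing remains contested, so both go into my report.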